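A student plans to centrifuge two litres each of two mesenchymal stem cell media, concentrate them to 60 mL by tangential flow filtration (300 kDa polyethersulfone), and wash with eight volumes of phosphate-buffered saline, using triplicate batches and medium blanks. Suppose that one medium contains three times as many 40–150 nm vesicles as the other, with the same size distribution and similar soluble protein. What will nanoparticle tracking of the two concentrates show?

The 300 kDa rating describes molecular retention, so it needs translating into a size before comparing it with vesicles. Such membranes have effective pores of very roughly 10–30 nm, with some spread. That allows most soluble proteins through but is below the 40–150 nm vesicle range.

Could vesicles nevertheless escape into the filtrate? A few of the smallest might pass through the largest pores, and some will stick to the membrane and tubing. To distort the comparison, however, the fraction lost would have to differ substantially between the media. Both have the same vesicle size distribution and similar soluble protein, and both undergo the same processing, so sieving and fouling should be similar. Modest losses will lower both yields while leaving their ratio about the same.

Reducing two litres to 60 mL concentrates retained particles about 33-fold at full recovery. Eight wash volumes then remove more than 99% of freely passing solutes while the vesicles remain in the retentate.

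Nanoparticle tracking should therefore show about three times as many particles per millilitre in the concentrate from the richer medium, after subtracting the respective medium blanks. The two size profiles should be closely similar, although tracking tends to undercount the smallest vesicles in both. The triplicate batches will show the scatter around that roughly threefold difference.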